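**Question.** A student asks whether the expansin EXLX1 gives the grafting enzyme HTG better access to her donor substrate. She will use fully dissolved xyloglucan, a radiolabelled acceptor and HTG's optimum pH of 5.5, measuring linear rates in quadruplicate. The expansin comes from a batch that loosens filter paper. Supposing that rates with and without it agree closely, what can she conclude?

**Model answer.** Dead expansin is the obvious worry, but this batch is active on paper.

A negative obtained only under ideal conditions also invites doubt, because those conditions may hide a bottleneck. Certain tuberculosis strains, for example, reveal their full sulfonamide sensitivity only when vitamin B12 shuts down a backup enzyme. On insoluble cellulose, EXLX1 similarly helps HTG at pH 4.5 yet insignificantly at 5.5, possibly because HTG at its optimum frees the chains itself. Work on cellulose therefore needs a pH range.

For an access problem to be hidden, however, there must be packed chains to reach. Her donor is already in solution, with no fibres to loosen. She can take the result at face value: EXLX1 gives no detectable improvement in access to this soluble substrate. She should report that without adding a pH scan, and make no claim about cellulose.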